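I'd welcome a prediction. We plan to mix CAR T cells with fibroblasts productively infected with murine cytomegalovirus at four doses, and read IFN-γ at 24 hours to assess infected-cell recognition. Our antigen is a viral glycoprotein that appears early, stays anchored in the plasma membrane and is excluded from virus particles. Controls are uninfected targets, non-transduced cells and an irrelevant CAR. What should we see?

Raising the dose increases two things together, infected cells and free virus, and you have one readout. If both could contribute, attributing everything to the cells would exaggerate their role. That is the difficulty with CARs against envelope proteins such as glycoprotein B, where virions alone can elicit cytokines.

To do that, though, a particle must display what the receptor binds. Your antigen stays on the cell and isn't incorporated into particles, so however many accumulate, they offer this CAR nothing to engage.

If the receptor works, expect IFN-γ above controls, generally increasing as more cells display antigen, although the curve needn't keep climbing at the highest doses. Run the titration as designed, and read a response confined to your CAR in infected wells as recognition of infected cells.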